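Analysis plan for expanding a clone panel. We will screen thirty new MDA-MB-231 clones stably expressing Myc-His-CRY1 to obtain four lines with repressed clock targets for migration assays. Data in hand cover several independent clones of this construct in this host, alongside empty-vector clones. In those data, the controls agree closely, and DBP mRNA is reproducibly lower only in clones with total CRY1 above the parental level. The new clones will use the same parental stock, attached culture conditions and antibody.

Clones will be selected by total CRY1 protein. That criterion can discard useful lines where tagged CRY1 represses its targets without raising the total, as can happen in MDA-MB-231 cells. The deciding evidence is a comparison of protein and target expression across independent transgenic and empty-vector clones. We already hold that comparison for this construct, stock and culture format, and repression accompanies extra protein only. Abundance is therefore a usable guide for this panel.

The analysis will proceed as follows.

1. We will grow the new clones and the parent as attached cultures under the established conditions and harvest them at similar density.
2. We will load equal amounts of protein, with parental lysate on every gel, and probe for CRY1 and actin. Exposures will be kept within the linear range so that band intensities can be compared.
3. We will identify tagged CRY1 as the slower band above the endogenous protein. Clones without that band will be excluded.
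4. After subtracting background, we will add the tagged and endogenous signals and divide by the actin signal in the same lane. The sum is used because total protein is the quantity that tracks repression in our existing data.
5. We will divide each normalized total by the parental value from the same gel. A ratio above one indicates extra CRY1.
6. We will rank the clones with ratios above one and discard the rest. If fewer than four qualify, we will pick more colonies and apply the same rule.

The report will list the two band intensities, the actin signal and the final ratio for every clone, together with the blot images. The four highest-ranking clones will be expanded, frozen at early passage and taken into the migration assays with the existing empty-vector lines as controls.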